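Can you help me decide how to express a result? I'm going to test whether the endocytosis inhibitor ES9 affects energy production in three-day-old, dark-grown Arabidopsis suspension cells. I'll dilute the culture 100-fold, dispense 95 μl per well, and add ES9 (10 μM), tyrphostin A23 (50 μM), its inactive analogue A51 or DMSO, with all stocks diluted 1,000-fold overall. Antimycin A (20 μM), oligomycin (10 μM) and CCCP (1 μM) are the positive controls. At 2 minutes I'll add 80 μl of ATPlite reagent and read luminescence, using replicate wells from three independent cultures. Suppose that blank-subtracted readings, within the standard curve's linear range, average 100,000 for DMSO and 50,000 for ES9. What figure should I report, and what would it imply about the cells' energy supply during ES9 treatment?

My starting point is that 50,000 divided by 100,000 is 0.5, and both readings are blank-subtracted and linear. What I need to decide is whether half the light means half the ATP.

ATPlite was designed around mammalian cells, so it relies on easy lysis, little pigment and a medium that lets luciferase work. These cells have walls, but detergent and ATP are small enough to cross them. Dark-grown cells have little chlorophyll to absorb light, and the 100-fold dilution leaves little biomass for the reagent to handle. Plant medium is acidic, but it is usually weakly buffered and is the same in every well. Extraction or detection would have to be twice as poor specifically with ES9, and I see no reason for these features to cause that.

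Could ES9 inhibit luciferase directly? It would have to halve the activity at about 5 μM after reagent addition. That is possible but not my leading explanation, and adding ES9 to an ATP standard would check it easily.

I also wonder whether I am simply counting fewer living cells. That would require roughly half of them to die, and their ATP to be destroyed, within two minutes. Nothing is washed away, so ATP that merely leaked out would still be measured. Such rapid killing is unlikely, whereas the ATP pool turns over in seconds to minutes and can readily halve in living cells when synthesis falters. The mitochondrial inhibitors will show how far it can fall in that time.

I would report ATP as 50% of the DMSO control, a 50% decrease after two minutes with 10 μM ES9, normalising within each culture. This implies that ES9 rapidly compromises the energy supply, consistent with impaired ATP production. It measures the size of the pool, so it does not mean that the production rate has exactly halved or identify which step is affected.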